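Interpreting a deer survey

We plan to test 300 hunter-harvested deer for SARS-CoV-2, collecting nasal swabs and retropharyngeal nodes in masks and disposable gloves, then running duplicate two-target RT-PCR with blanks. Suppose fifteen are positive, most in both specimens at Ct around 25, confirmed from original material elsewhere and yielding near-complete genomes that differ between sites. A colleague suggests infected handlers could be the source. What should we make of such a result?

The result would be strong evidence that these deer were infected with SARS-CoV-2. Fifteen of 300 is 5% of the sampled animals, with a 95% confidence interval of roughly 3–8%.

An infected handler could leave viral RNA on a carcass or swab, but that explanation fits these findings poorly. Retropharyngeal nodes lie deep in the head and are removed by masked, gloved collectors. A Ct around 25 represents roughly a thousand times more RNA than a trace signal around 35, and most positive animals carry that amount in both specimens. Because the genomes differ between sites, several separately infected people would each have had to contaminate both the nose and internal tissue heavily, and do so repeatedly. Clean blanks and confirmation from original material in another laboratory would also make contamination during testing very unlikely.

Viral replication in the upper airway, with drainage to the local nodes, readily explains the whole pattern. The virus may well have reached the deer population from people originally, but these animals should be reported as infected.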